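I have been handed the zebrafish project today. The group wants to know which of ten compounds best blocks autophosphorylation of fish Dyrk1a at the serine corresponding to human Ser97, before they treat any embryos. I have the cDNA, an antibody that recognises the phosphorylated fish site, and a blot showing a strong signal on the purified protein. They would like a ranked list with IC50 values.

Above all, I need protein that starts low and can still gain the phosphate. Stripping our stock is tempting, and I will use it if ATP readily restores the signal. However, DYRK1A Ser97 reacts once during folding, so I expect that to fail.

What works for DYRK1A is Y319E or Y319D expressed at 6 °C. The cold stalls the serine reaction, and the acidic residue substitutes for the tyrosine phosphorylation apparently needed beforehand. Cold-grown wild type gains nothing, and acidic Tyr321 variants aggregate. I cannot assume the fish protein behaves identically, so I will check as I go.

1. I will locate both tyrosines by alignment and try aspartate and glutamate at each, expecting the Tyr319 counterpart to work. Each construct gets N-terminal GST and C-terminal Twin-Strep tags.
2. I will induce cold-shock constructs in E. coli with 1 mM IPTG for 24 hours at 6 °C, alongside warmer cultures.
3. I will purify cold on Strep-Tactin and then glutathione resin, keeping the protein bound and using no phosphatase.
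4. Each reaction gets 0.5 pmol kinase in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
5. I will compare variants and wild type with and without ATP, choosing a soluble mutant that gains phosphoserine and matches wild type on a peptide substrate.
6. At 37 °C, I will add compound (1% DMSO) for 30 minutes, BSA to 0.1 mg/ml for 30 more, and 100 µM ATP for two hours.
7. After eluting in SDS-urea buffer, I will blot for phosphoserine, phosphotyrosine and total kinase.
8. My IC50 values will come from four-parameter logistic fits of (compound − no-ATP)/(vehicle − no-ATP).

I will compare serine, tyrosine and peptide inhibition, since peptide data alone could miss a folding-selective compound. My mutant probably captures only part of the intermediate's behaviour, so hits must also work on wild type when added before induction in cells.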